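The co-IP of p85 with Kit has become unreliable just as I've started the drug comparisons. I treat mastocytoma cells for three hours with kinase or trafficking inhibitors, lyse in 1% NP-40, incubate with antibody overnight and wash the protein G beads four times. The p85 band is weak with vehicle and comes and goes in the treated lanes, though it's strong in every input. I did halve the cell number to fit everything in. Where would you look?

I'd look first at the halved cell number. Only a small fraction of p85 is bound to Kit, so the input can be strong while the co-IP sits at the detection limit. Go back to your original amount, typically 0.5 to 1 mg of protein per IP in about 500 µl, even if that means splitting the drugs across runs, each with its own vehicle.

If that doesn't restore it, I'd consider these, in order:

- Kit may be losing phosphate in the lysate, and p85 binding depends on phosphotyrosine. Add fresh 1 mM activated orthovanadate, 10 mM NaF and protease inhibitors, and keep vanadate in the washes. Harvest in small, ice-cold batches, since extra samples mean longer waits.
- The complex may be dissociating. Try two hours with antibody, 45 minutes with beads and three quick washes.
- Bead recovery may be uneven. Dispense well-mixed slurry with a cut tip, or switch to magnetic beads.

The quickest way to separate these is to reprobe your existing IP blots for total Kit and phospho-Y719 (Y721 in human). Low or erratic Kit points to material or recovery, although a matching drop in the inputs suggests the drug is reducing Kit itself. Good Kit with weak phosphorylation in vehicle suggests phosphatases. If both are strong, suspect the incubation and washes.

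Some loss in the treated lanes is probably real, because Kit inhibitors should remove p85, and trafficking inhibitors can change Kit abundance or phosphorylation. Before repeating the panel, run duplicate vehicle IPs at full and half cell number, with an IgG control. Then quantify p85 relative to precipitated Kit, cutting the membrane at about 100 kDa to read both from the same lane.

If cells remain limiting, use phospho-Y719 and phospho-Akt in hot SDS lysates for the full comparison, and save the co-IP for the key conditions.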